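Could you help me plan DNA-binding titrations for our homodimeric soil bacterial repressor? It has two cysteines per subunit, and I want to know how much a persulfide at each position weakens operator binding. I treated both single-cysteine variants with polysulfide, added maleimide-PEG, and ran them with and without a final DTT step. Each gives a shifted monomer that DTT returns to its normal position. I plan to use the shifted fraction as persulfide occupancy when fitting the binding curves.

Every lane you describe received maleimide-PEG, whereas the protein in your titrations will not. Polysulfide can join the lone cysteines of two subunits, and labeling can break that bridge. Even a completely crosslinked preparation can therefore give your DTT-reversible monomer. Your gel supports sulfur incorporation, but your fit could credit a persulfide with the effect of a crosslink.

Establish what you will be titrating first.

1. Prepare both variants, the wild type and a cysteine-free control at 20 µM, pH 8. Treat separate portions with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C.
2. Divide each into three. Leave one unlabeled, give one 1–5 mM maleimide-PEG, and give the third the label followed by excess DTT.
3. Run them together on non-reducing SDS-PAGE without boiling.
4. From the unlabeled lane's intensities, calculate dimer / (dimer + monomer). This is the measurement your project depends on. Do it for each variant, since they may differ completely.
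5. Measure intact masses with and without iodoacetamide. Sulfur adds 32 Da, alkylation 57 Da and a trapped persulfide 89 Da. Include the dimer range, because MALDI can show monomer peaks from dimeric material.

A dimer that becomes PEGylated monomer suggests a labile sulfur bridge. One that survives labeling but yields to DTT fits a disulfide, which is why the copper control cannot warn you.

If a variant is monomeric without label, your persulfide reading is supported, though longer chains are possible. If it is mostly dimeric, report its affinity as that of crosslinked protein. If it is mixed, do not assign the binding change to either form alone.

The cleavage mechanism is inferred from qualitative gels of one repressor's variants, so let your own lanes decide. Desalting has not been shown to prevent it.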